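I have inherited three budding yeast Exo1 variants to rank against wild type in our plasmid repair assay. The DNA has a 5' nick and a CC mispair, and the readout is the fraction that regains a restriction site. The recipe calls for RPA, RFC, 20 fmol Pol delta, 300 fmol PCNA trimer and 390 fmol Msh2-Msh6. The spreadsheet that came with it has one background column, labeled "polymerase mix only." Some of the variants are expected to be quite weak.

Most people would fill in that column and subtract it from everything, and I nearly did. But it measures Pol delta displacing the nicked strand in a tube without Msh2-Msh6. All my variant tubes contain Msh2-Msh6, at 390/300, or 1.3 times the PCNA trimer. That is enough to suppress nearly all displacement through its PCNA interaction, whether or not it binds the mispair. A weak but functional variant could come out negative after subtraction.

So I will run the polymerase mix alone, with Msh2-Msh6, with each Exo1, and with both. I expect a signal, a drop almost to nothing with Msh2-Msh6, and a recovery with active Exo1. Each variant gets scored against Msh2-Msh6 without nuclease, which also spares me from lowering Pol delta.

The spreadsheet needs separate columns for total cut DNA and mature product. The polymerase-only product should show one fragment slowed by its flap, whereas finished repair gives two normal sizes.

To be sure my empty baseline reflects suppression, I will repeat it with much less Msh2-Msh6 and look for the slow fragment to reappear.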